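Read hastily, a mouse testis full of protein-positive cells says that an induced gene deletion failed. But if sperm precursors need the gene, they can lose its protein within days and then die. A late sample is dominated by cells that escaped deletion, so a successful knockout looks like a poor one.

My reading on brain imaging has a similar twist. After a tiny injection of manganese into mouse cortex, even distant targets can brighten on MRI within hours and dim by the next day, probably because removal overtakes supply. In both cases, the evidence is fading while the experimenter waits for it to develop.

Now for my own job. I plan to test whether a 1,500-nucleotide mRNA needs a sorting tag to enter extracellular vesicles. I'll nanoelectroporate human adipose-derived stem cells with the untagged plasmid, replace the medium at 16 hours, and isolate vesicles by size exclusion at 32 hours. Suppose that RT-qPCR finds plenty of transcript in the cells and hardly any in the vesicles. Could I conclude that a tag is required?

I too would be giving one push and looking only much later, when anything short-lived would have passed. Poration is my injection, and loaded vesicles are my briefly bright targets. In this system, vesicle mRNA peaks with cellular mRNA at about 8 hours, then falls quickly, although cellular levels stay high through 32. Recovery from poration is a plausible but unproven reason. Particle counts wouldn't warn me, since release peaks near 12 hours and stays raised until about 20. I could declare a transcript excluded after pouring its vesicles down the sink.

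Unlike dead cells or cleared manganese, though, my evidence can be saved. I'll collect and replace the medium every 4 hours from poration to 32 hours, measuring particles and transcript copies in each fraction, with DNase treatment and controls lacking reverse transcriptase. I'll judge the need for a tag chiefly on the first 16 hours.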